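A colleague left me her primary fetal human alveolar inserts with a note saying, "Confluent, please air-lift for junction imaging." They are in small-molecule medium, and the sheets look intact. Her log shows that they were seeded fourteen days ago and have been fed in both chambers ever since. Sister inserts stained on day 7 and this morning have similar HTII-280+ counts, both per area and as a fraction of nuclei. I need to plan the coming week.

Lifting on the strength of confluence costs type II cells when the sheet has only just closed, around day 3, because that population still has to build up and does so better under medium. These inserts have already spent two weeks submerged, and their counts are level, so there is no expansion left for me to interrupt. I will do as her note says and remove the apical medium today. I will feed the same medium from below every two to three days and image the junctions in a week.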